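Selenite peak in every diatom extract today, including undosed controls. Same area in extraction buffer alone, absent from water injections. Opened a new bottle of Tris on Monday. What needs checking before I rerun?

The buffer is the likely source, with the new Tris as first suspect, since equal areas mean the diatoms are adding little or nothing. Another buffer ingredient or a bottle, spatula or pH probe that has touched selenite comes next, followed by filters or tubes if your buffer blank passed through them.

In fresh plasticware, make up new Tris alone and an old or different lot, both at working concentration, using the water that injected clean. Inject each before and after pH adjustment, then test the other ingredients separately, including any protease. If the peak appears only after adjustment, suspect the acid or probe. If everything is clean, your original batch or its container was probably contaminated, and remaking it should fix things.

Check that the peak really is selenium by comparing its 78/82 ratio with your standard. A mismatch points to an interference, such as bromide at 82. Chloride from Tris-HCl can also give a false peak at 77.

Replace whatever is responsible and get a clean full procedural blank before extracting fresh material. Reinjecting today's extracts won't remove the peak, but their other species are probably usable. If the samples are irreplaceable, subtract the mean of at least three buffer blanks and report selenite with a correspondingly higher detection limit. Check anything else made with that Tris since Monday, too.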